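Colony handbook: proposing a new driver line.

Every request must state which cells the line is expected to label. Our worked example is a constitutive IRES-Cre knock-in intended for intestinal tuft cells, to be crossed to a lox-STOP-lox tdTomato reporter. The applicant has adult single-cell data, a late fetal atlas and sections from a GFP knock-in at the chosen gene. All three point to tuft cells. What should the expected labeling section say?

The youngest sample in this application is a late fetus, which leaves the first days of development unexamined. GFP fades after transcription stops, whereas a Cre excision passes to all daughter cells. Tnfrsf17 (BCMA) illustrates the consequence. Its direct reporter marks only antibody-secreting cells in adults, yet the gene is briefly transcribed at the 4- to 8-cell stages and constitutive BCMA-Cre labels the entire mouse.

1. Tabulate the candidate's expression in oocytes, zygotes, 2-cell, 4-cell and 8-cell embryos, morulae and blastocysts. Give each stage its own column, because averaging can bury a short pulse.

2. Extend the table through implantation and the days just after it. A clean pre-implantation profile is insufficient: Slc16a2-Cre leaves blastocysts unlabeled but marks virtually every cell by embryonic day 10.5. Record missing stages as unknown.

3. If early transcripts appear, write "widespread or mosaic labeling should be anticipated." A few cells at these stages give rise to the whole body. Transcripts remain a warning rather than proof, since no threshold for recombination is established. Even the BCMA example rests on one line with a sensitive reporter, and its timing is inferred.

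4. Whatever the table shows, examine the first reporter litter before adding cages. Collect intestine, blood and kidney from carriers and Cre-negative reporter littermates, because looking only for tuft cells will not test specificity.

5. Interpret the signal by genotype. Extensive labeling only in carriers points to embryonic Cre activity. Labeling in pups that inherited no Cre points to recombination in a parent's germline or to maternal carryover.

6. If the locus fires early, use the GFP allele to identify tuft cells. For deletion or tracing, consider CreERT2 induced in adulthood, which postpones recombination until the pulse has passed. Validate that line too, with uninduced animals to detect leakiness.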